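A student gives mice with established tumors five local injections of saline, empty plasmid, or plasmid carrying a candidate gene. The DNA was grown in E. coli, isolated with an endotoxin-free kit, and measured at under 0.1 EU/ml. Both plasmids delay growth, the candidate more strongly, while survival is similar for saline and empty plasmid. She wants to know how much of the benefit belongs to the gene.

A negative endotoxin test does not exclude other bacterial immunostimulants that purify along with plasmid.

Question 1: Why can she not simply subtract the empty plasmid's effect as CpG background?

Answer: Triton X-114 extraction can remove most such activity without altering the sequence, which suggests an impurity. That impurity might also act as an adjuvant for the gene product, so the effects need not be additive.

Question 2: How should she treat the two stocks?

Answer: She should bring each to 0.8 mg/ml in TE and add sodium acetate, pH 5.2, to 0.3 M. She then mixes in 0.03 volumes of TE-equilibrated detergent, allows 15 minutes on ice and ten at 37°C, and centrifuges for two minutes at 400 × g at room temperature. The top layer is extracted twice more, isopropanol-precipitated, washed, and redissolved.

Question 3: How will she know it helped?

Answer: The evidence is limited and the impurity unidentified, so she should compare growth curves for saline and dose-matched vector before and after extraction. Survival and endotoxin readings can both miss the change. Extracted vector then becomes her baseline.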